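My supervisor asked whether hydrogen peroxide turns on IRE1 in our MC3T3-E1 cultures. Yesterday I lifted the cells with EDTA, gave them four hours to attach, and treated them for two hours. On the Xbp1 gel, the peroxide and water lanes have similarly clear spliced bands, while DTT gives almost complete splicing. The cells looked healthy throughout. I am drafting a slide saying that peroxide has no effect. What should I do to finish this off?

Concluding that peroxide does nothing could mean missing a real, modest response. Your water controls were harvested six hours after plating, when passaging alone brings Xbp1 splicing to its height in these cells. Using EDTA did not protect them, because this activation is tied to attachment and spreading. It dies away by 24 hours, so hold the slide and repeat with cells seeded at least a day before adding peroxide. Harvest both groups together while subconfluent, and compare their spliced fractions once the water controls resemble a culture left undisturbed for two days.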